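An enzymologist would assume that one neutral buffer treats all proteases fairly. Yet caspase-8 cuts the cell-death protein gasdermin E poorly there, and much better at the mild acidity that stressed cells can reach. Nobody knows why, and the usual controls give no warning.

I've also been reading about medaka fish eggs, customarily injected in the cytoplasm. Two DNA constructs that yield equal protein there differ widely when injected into yolk, possibly because one is especially active around it. In each case, what looks like a property of the candidate belongs partly to the test conditions.

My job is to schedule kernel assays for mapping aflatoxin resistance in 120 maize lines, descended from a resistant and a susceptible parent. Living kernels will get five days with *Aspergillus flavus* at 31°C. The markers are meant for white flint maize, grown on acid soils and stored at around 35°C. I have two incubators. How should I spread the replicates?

My lines are the proteases or constructs, and 31°C is my neutral buffer or injection site. Replicating there could give me very precise markers for resistance that fails in storage. Limited maize evidence supplies the direction: at 35°C the fungus still makes plenty of aflatoxin, and a resistant line can become as contaminated as a susceptible one, probably because heat weakens the kernel.

So the schedule needs a hot screen. I'll first test both parents concurrently at 31°C and 35°C, with three replicates in each of two runs. If they converge when hot, I need another resistant parent. If they stay apart, I'll assay the population at both temperatures, swap incubators between runs, and map log toxin separately at each.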